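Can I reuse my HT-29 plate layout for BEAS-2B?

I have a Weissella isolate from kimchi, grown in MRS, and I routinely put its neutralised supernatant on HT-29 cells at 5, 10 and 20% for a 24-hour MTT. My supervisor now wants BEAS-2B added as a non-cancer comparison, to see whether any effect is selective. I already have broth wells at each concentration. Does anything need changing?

You would risk blaming Weissella for damage done by MRS. Plain broth can halve the BEAS-2B reading at roughly 3%, a tenth of what H69 cholangiocytes require, so doses don't travel between lines. Even your lowest is probably too high, and dividing by devastated broth wells gives unreliable ratios.

Run pH-matched broth and supernatant on both lines in twofold steps from 4% to 0.0625%. Judge selectivity only where broth leaves both about 90% viable, possibly below 1%. Evidence for these tolerances is sparse, so trust your own curves.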